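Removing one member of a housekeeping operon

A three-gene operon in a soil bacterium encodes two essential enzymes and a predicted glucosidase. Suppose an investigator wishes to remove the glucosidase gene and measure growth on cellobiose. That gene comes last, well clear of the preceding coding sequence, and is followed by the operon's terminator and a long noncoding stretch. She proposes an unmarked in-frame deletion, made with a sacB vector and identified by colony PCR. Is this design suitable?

The colonies in such a screen arise from two crossovers. The first integrates the plasmid, and the second removes it, leaving either the parental allele or the deletion. PCR then reports which allele each surviving colony holds.

This readout can mislead when essential genes lie downstream of the target. Bench experience at one Pseudomonas aeruginosa locus indicates that a dispensable gene so placed can resist in-frame deletion, which is why such loci call for a co-oriented cassette replacement as well.

In the present operon, the order is reversed. RNA polymerase passes through both essential genes before reaching the target, and the transcript ends immediately afterward. No essential gene could depend on a promoter inside the deleted region or suffer a polar effect. This is an ordinary locus, for which in-frame deletion is the default.

The investigator should build the single construct she proposes, isolate integrants, and counterselect on sucrose. She should then take a colony that has lost the vector marker and gives the deletion product, and compare it with the parent on cellobiose.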